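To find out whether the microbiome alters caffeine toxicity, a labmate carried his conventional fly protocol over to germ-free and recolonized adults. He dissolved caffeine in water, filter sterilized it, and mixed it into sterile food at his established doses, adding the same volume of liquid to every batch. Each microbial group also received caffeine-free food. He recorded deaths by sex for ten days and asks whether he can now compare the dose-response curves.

The caffeine went into the food in water, so carrying the protocol over unchanged was reasonable. A reviewer checks the vehicle because tolerance of an organic solvent can depend on the microbiome. DMSO at 2.5% can kill germ-free adults while sparing conventional ones, and the extra deaths can pass for a loss of microbial detoxification. Had he used DMSO, he would have needed to start near 0.25% and check it against solvent-free food in every group, recolonized flies among them.

Here there is no such solvent to reduce. Water is already part of the diet, and equal additions keep the food equally diluted at all doses. His caffeine-free food therefore serves as the vehicle control, and he needs neither stronger stocks nor a separate solvent pilot.

He should go ahead with the usual analysis. After the routine confirmation of each group's microbial status, he can estimate caffeine's effect against that group's own zero-dose vials, keeping the sexes separate and accounting for flies that shared a vial. He can then compare those effects across groups.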